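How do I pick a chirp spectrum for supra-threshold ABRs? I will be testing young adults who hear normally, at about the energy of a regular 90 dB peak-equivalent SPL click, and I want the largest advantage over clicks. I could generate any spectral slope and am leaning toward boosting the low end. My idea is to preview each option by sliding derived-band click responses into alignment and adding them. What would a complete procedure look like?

Use a white spectrum. Boosting the low end to pink (1/f) reduces the advantage at your level. Either chirp lifts the response below 0.5 kHz by some 40% over its matched click, but pink cuts the higher bands, by up to a third at the base, while white barely alters them. White gives a substantial wave-V increase and a smaller one in the wave-I trough. Pink gives much less for wave V and next to nothing for wave I.

Your preview would miss this, because sliding a waveform cannot make it smaller.

1. Build a white chirp from 0.25 to 8 kHz that compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Give it the energy of a white click at 90 dB peak-equivalent SPL, and present it 20 times per second.
3. Record both the chirp and a click of identical spectrum and energy.

If you have a reason to need a tilt, continue as follows.

4. Make a tilted click and chirp at that same energy, and record all four stimuli in the same listeners in quiet.
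5. Repeat in noise matched to each stimulus's spectrum, set to 80 dB SPL before filtering and then highpassed at 2 kHz.
6. Subtract each masked response from its quiet counterpart to obtain the basal contribution.
7. Score the change. One option is to align the basal click and chirp waveforms, integrate absolute amplitude over 2–9 ms, and compute 100 × (chirp − click)/click. A negative value means a loss.
8. Compare the two spectra's chirp-over-click benefits in quiet.

The sizes above apply to this level, delay curve and rate. With other levels, slopes or listeners, white is still a cheap first choice, but run the check before replacing a working protocol. Retain a tilt only when it shows no basal loss and matches white's benefit in quiet. In every other case, choose white.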